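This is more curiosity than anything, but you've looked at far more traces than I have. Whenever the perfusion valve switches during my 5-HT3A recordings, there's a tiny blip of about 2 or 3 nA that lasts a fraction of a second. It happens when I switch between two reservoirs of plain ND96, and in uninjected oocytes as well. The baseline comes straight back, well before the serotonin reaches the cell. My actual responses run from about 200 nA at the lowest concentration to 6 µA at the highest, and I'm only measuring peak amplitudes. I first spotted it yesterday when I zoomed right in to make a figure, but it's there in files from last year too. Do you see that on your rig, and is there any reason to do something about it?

There's no reason to do anything about it. I don't have a rig of my own, but small blips like that are a familiar switching artefact, usually electrical pickup from the solenoid or a brief pressure pulse disturbing the bath.

You've already got the right controls, since seeing it with plain ND96 and in uninjected oocytes shows that it has nothing to do with the receptor. It's at most 1.5% of your smallest response, and it's over before the serotonin arrives, so your peaks are unaffected, including last year's.

Just take your baseline from a stretch before the switch and carry on with the figure. If the blip is visible at the final scale, leave it in and call it a valve switching artefact in the legend.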